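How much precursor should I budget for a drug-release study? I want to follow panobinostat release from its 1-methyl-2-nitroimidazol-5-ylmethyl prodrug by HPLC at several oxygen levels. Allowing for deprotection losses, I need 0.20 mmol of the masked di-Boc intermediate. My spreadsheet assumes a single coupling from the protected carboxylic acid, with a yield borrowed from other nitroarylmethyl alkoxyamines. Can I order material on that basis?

Budget for two steps. The borrowed yield is unsafe because your coupling would depend on the nitroimidazole alkoxyamine, a reagent known from practical work to be unstable. You could be left with nothing to assay.

First convert the di-Boc acid into its hydroxamic acid with carbonyldiimidazole and then hydroxylamine hydrochloride, allowing for a 50–75% yield. Next, stir that product with 1.5 equivalents of sodium hydride in dry DMF at −5 °C for 10–20 minutes. Introduce 1.1 equivalents of the chloromethyl nitroimidazole and give it 18 hours at room temperature. This step returns about 70–85%. Contain the chloride as a hazardous alkylator, and keep batches small and unheated, since hydride and DMF can react uncontrollably. Confirm the oxygen-bound methylene by carbon NMR before Boc removal, so that your release curves describe the intended compound.

The routes have not been measured side by side, but this one has yields you can plan around. Their lower ends multiply to 35%, so 0.20 mmol requires about 0.57 mmol of acid. Order 1.2 mmol to cover one batch and a repeat.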